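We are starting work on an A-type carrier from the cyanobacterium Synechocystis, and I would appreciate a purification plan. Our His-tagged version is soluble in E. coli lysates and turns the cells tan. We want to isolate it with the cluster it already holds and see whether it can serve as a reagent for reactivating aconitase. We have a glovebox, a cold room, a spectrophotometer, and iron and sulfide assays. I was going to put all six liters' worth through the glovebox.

Let the protein determine the atmosphere before you commit everything. His-tagged mouse ISCA1 can precipitate in a glovebox but remain soluble and loaded in air, while ISCA2 purifies well anaerobically. Results are not uniform across laboratories, so find out how your construct behaves.

1. Induce a pilot culture overnight at 20 °C and halve the pellet. Process one half in air and one anaerobically, both cold, with the same solutions. The following ISCA1 recipe is a starting point.
2. Sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin for 90 minutes at 144,000 × g.
3. Incubate the supernatant with DNase I and 10 mM MgCl₂ for 45 minutes, then clarify. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF, and elute with 200 mM imidazole.
4. Run a portion over Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT. Make sure the cluster withstands this and a freeze–thaw.
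5. Compare UV-visible spectra before yields. This matters most, because air can change the cluster's type or binding site without unloading the protein. If they differ, suspect oxygen and use the glovebox. Resolve doubtful cases by resonance Raman or Mössbauer spectroscopy.
6. If they match, pick the route recovering more cluster. For one [2Fe–2S] per dimer, yield is moles of soluble monomer × occupancy / 2, where occupancy is iron or sulfide per monomer, whichever is lower.
7. If only air gives usable protein, check its cluster type against Mössbauer spectra of intact ⁵⁷Fe-labeled cells, induced and uninduced. These reveal the form in E. coli, which may differ from that in Synechocystis.
8. Whichever route you adopt, reactivate aconitase anaerobically. Supply at least four irons per apoenzyme, plus DTT to provide electrons for cluster fusion.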